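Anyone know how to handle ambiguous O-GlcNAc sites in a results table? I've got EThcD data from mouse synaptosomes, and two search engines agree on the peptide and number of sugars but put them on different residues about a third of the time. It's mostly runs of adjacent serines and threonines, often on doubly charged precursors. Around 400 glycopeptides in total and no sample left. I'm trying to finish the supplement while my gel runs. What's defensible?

Report all the glycopeptides that pass your FDR threshold, but separate confidence in the identification from confidence in the site. Disagreement is unsurprising here, because doubly charged precursors fragment poorly by electron transfer. I'd use three categories:

1. Call a site localized when both engines agree, localization probability is at least 0.75 (or your stated equivalent), and c/z ions distinguish it from neighboring candidates.
2. Call it region-localized when fragments narrow it to a stretch, and give the residue range and sugar count.
3. Call it unlocalized when only the peptide and number of sugars are supported.

Put disagreements in the second or third category by default, rather than choosing the higher score. Check whether a triply charged spectrum of the same glycopeptide resolves them. Don't treat unmodified b/y ions as evidence against a site, since the sugar falls off readily.

Give each row its accession, peptide, HexNAc count, candidate residues, charge, scan number, both engines' assignments and scores, and category. Count only the first category in your site total, and manually inspect any site discussed in the text.

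For the legend, you could write, "Sites were assigned only where both engines agreed and site-determining ions were present. Otherwise, candidate residues are listed, and these may include coeluting positional isomers."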